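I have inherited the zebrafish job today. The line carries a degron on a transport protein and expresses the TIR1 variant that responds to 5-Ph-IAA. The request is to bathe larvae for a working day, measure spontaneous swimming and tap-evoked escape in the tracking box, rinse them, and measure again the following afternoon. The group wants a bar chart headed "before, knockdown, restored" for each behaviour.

Those headings assume that the fish follow the bath schedule. I see two reasons why they might not. Behaviour sits far downstream of transport and could hold up for hours without the protein. Rinsing also supplies no new protein. Escape could thus look fine under "knockdown" and poor under "restored", with spontaneous swimming doing the opposite.

So I need each behaviour's onset first. I will use continuous baths of about 1 to 24 hours, all ending at the same larval age, and repeat this if we change stage. I cannot guess the order from how vigorous the movements are.

Then I will measure protein after each candidate pulse and keep the shortest that produces our defect. Wherever an onset falls after the rinse but before protein returns, I should anticipate a late drop.

I will track both behaviours at the rinse and 24 and 48 hours later beside untreated siblings, including tagged fish without TIR1 to check for leak. The bars will carry times and protein levels.

I know this pattern only from one worm target. If our protein rebounds quickly, it may never appear.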